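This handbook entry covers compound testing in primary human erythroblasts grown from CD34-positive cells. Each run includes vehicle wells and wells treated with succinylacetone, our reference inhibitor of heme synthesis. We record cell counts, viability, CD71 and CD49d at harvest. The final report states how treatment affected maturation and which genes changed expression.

1. Rank maturity on blinded, stained cytospins, using size and nuclear condensation. Heme shortage with iron loading can depress CD71 and CD49d together in immature cells, so neither verifies the other.
2. Restage after adding hemin, which bypasses the inhibited step. Recovery of late forms supports a heme-dependent delay.
3. Compare expression with earlier vehicle harvests that look no more mature than treated cells. Sorting on these markers could mismatch stages.
4. Record any disagreement between slides and flow. Evidence for such reversals is limited to a genetic model, so each compound needs checking.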